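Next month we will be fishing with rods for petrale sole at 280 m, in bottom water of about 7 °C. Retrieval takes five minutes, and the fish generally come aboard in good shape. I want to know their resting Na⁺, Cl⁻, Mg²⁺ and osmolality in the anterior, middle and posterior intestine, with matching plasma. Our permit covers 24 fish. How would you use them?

Dissecting everything on landing is customary, but even a brief haul can apparently force seawater into the intestine. This raises anterior NaCl and osmolality, lowers Mg²⁺ and imitates absorption.

Sample only six aboard, as a capture-affected comparison. Rest eighteen in aerated 7 °C seawater, sampling six each at two, four and six weeks, after at least four days unfed and unhandled. Recovery time is poorly known, so confirm that values settle and gut osmolality nearly equals plasma. Those settled values are your resting estimates, though they apply at surface pressure.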